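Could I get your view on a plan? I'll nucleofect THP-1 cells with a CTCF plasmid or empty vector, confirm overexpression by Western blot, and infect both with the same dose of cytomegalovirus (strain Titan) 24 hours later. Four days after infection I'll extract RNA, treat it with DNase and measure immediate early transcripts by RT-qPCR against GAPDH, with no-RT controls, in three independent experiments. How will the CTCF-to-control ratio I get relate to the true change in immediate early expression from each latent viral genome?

Suppose the ratio proved misleading despite a convincing Western blot and clean no-RT controls. The unseen step would be the number of viral genomes behind the RNA. Transcript per GAPDH reflects both expression per genome and genomes per cell, and equal inocula do not guarantee equal genome loads.

CTCF regulates many host genes, so it could alter binding or entry. To manufacture a twofold difference, however, it would have to halve or double uptake across the culture within 24 hours of nucleofection. Cytomegalovirus attaches through abundant heparan sulfate and uses several entry factors, and nothing here suggests that CTCF would change them so much so quickly. The stress and DNA sensing caused by nucleofection are shared with the empty vector. Slower growth could also leave genomes less diluted, but a twofold error would require losing a whole population doubling, which should be evident at harvest. Modest differences in load are plausible, while a dominant one is unlikely. CTCF also binds the major immediate early locus, giving it a more direct route to repression.

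The Western blot also cannot show what fraction of cells overexpress CTCF. Genomes in untransfected cells dilute the effect: as a rough illustration, fourfold repression in 60% of infected cells gives a ratio of 0.55. This reduces the apparent size without reversing the direction, as does fading plasmid expression.

The ratio should therefore be a reasonable estimate of the average change per genome across the culture, with a value below one indicating repression. It will probably be closer to one than the change within the overexpressing cells themselves. Altered entry is unlikely to overturn that reading, and viral DNA qPCR against a single-copy host gene, on an aliquot taken before DNase treatment, would confirm the per-genome interpretation if the effect is small.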